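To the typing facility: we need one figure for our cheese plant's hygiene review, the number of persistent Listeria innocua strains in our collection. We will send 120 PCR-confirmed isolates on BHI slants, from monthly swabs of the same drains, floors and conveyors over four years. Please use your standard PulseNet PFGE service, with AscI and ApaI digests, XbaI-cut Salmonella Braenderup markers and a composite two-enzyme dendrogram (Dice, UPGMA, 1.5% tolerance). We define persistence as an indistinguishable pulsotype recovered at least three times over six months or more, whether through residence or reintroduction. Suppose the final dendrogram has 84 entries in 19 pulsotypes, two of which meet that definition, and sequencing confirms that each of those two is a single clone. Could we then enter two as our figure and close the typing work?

I would first ask whether the two could be false groupings. A loose matching tolerance merges different strains, while a tight one splits a single strain. Your sequencing rules out merging for these two, and 1.5% is a conventional setting, so I see no particular reason to suspect serious splitting. Reintroduction does not matter because your definition includes it, and four years of monthly swabs gives ample opportunity for three recoveries.

Then there is the count itself. You are sending 120 isolates and the dendrogram has 84 entries, so 36, or 30%, are unaccounted for. Requiring two enzymes sharpens discrimination, but it also narrows coverage, because an isolate normally needs a usable pattern from both to enter a composite analysis. With this many absent, coverage is the greater concern.

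Would those absences be harmless? Dead slants or poor plugs might be scattered across strains, though even that could push a pulsotype below three recoveries. But PFGE failure can also be inherited. Methylation can protect a lineage's DNA from a restriction enzyme, and some strains consistently give degraded DNA. A persistent clone with such a trait would vanish from the dendrogram every time it was sampled, and 36 isolates leave room for several. I am inferring that risk, since the facility might simply have removed duplicates, but nothing you describe says so. Sequencing the two visible clones tells you nothing about the missing isolates.

So no, I am confident that this result would support only "at least two, with 84 of 120 isolates represented", and you should keep the work open. Have the facility account for the 36, and sequence any that lack a complete profile rather than repeating the same digests. Compare them with each other and with representatives of the 19 pulsotypes, then apply your recovery and date criteria to obtain the final figure.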